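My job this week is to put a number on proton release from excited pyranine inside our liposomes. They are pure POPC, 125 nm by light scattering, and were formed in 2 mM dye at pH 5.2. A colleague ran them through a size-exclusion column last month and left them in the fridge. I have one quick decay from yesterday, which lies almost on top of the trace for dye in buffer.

The usual approach is to treat a wide lumen as bulk water and accept 9 ns⁻¹, but that assumes the dye is evenly distributed. My 2 mM dye faces tens of millimolar inner-leaflet lipid, so even weak association could matter. I should expect something nearer 5 ns⁻¹.

Yesterday's trace settles little, because dye that leaked out or survived the column could hide the slowdown. I will gel-filter again and measure promptly, alongside free dye and an unfiltered preparation at matched buffer and pH. Only the freshly filtered sample should be markedly slower.

I will excite at 400 nm, collect at 460 nm, and fit the early decay with the instrument response, starting at 5 ns⁻¹ within bounds of 2–12 ns⁻¹. The recombination tail gets separate treatment. If I still obtain 9, I will check leakage and column separation before believing it.

The expected rate is provisional and binding is only inferred, so I will also measure anisotropy. Even if the dye does associate, I would need a tethered probe to report surface proton transfer.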